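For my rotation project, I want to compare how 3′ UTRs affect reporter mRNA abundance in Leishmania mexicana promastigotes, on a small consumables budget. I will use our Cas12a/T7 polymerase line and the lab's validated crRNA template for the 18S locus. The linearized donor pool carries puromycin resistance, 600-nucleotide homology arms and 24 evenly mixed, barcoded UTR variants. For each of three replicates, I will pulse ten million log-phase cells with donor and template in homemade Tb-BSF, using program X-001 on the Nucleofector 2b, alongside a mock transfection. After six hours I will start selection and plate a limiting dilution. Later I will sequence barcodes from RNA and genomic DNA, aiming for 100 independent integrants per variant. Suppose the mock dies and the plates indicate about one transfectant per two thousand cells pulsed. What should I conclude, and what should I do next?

One in two thousand from ten million cells gives about 5,000 transfectants per replicate, or roughly 208 per variant. Sampling alone would scatter that by about 14, so even a twofold shortfall for one variant would leave it near my target. The dead mock makes survival without donor unlikely, and six hours allows too little division for sister cells to inflate the count much.

The donor could confer resistance without integrating, but linear DNA with long arms and a validated cut should strongly favour integration, and leftover fragments will dilute out during growth. Cas12a can cut several rDNA repeats, so some cells may carry multiple inserts at copies of differing activity. Dividing RNA counts by genomic counts handles dosage, and a couple of hundred integrants should average out position. T7 polymerase is there to make the crRNA, and should not drive the reporter unless the donor also has its promoter.

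Puromycin does more than remove untransfected cells, since it disturbs translation and could thereby alter mRNA stability. Resistant cells inactivate it, though, and all variants share one flask, so I doubt it will reorder them much. A UTR might also affect processing of the neighbouring resistance transcript and change survival. That would appear as depletion in the genomic barcodes I am already sequencing. Homemade buffer may cost some viability, but the measured yield already includes that loss, so a commercial kit would buy me nothing I need.

The transfection is sufficient, provided the estimate holds for each replicate, and I will carry on unchanged. I will expand the three selected pools separately, harvest RNA and DNA together in log phase, and compare each variant's RNA to DNA ratio across replicates as a measure of steady-state abundance.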